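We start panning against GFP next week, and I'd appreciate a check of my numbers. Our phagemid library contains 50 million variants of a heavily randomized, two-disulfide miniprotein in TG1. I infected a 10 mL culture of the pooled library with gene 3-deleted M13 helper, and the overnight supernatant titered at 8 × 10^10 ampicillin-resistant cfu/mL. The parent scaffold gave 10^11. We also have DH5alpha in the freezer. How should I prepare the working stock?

Scaling up the TG1 superinfection is the usual choice, and it is right here. Some randomized libraries yield several logs below their parent, possibly because harmful variants reinfect producers through F pili. That would justify electroporating the plasmid pool into F-negative cells carrying helper DNA. Your pilot, however, used the actual library and nearly matched the parent. Switching would add a potential bottleneck for no demonstrated benefit.

Inoculate with enough viable cells to cover the library at least tenfold, which means 5 × 10^8 or more. Grow to mid-log phase, add helper at the pilot's ratio and keep the same antibiotics and overnight conditions. Pellet the cells and titer the supernatant on fresh TG1.

Copies per clone equal titer × volume / library size. At your pilot's yield, 1 mL supplies 1,600, so you can buffer and block the supernatant and pan it directly. As with any library, check diversity by sequencing before and after packaging, and confirm display separately.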